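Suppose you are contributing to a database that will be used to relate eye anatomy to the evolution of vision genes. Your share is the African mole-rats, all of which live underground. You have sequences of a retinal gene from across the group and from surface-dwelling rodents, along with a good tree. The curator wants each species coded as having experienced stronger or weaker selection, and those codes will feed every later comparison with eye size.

Test the major lineages separately before you fill in any row. Choose them beforehand from the deepest reliable splits. In RELAX, make one lineage the test set, internal branches and all, name the surface rodents as the reference, and leave the other mole-rats unlabelled. Repeat with that same reference, and correct for the number of tests.

Why go to this trouble? RELAX raises the reference dN/dS to a power, K. Above 1, selection has intensified, and below 1, it has relaxed. Give it all the mole-rats together and it must return one K. An influential lineage can make that significantly greater than 1 although its burrowing cousins are relaxed. Copy that answer down the column, and the cousins enter every later analysis backwards, however tiny your p-value was.

So compare the estimates. Where directions agree, a shared code is defensible. Where they conflict, code by lineage, and check the suspected driver by pooling again without it. And if a lineage has too few branches to give a significant answer, enter "unknown".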